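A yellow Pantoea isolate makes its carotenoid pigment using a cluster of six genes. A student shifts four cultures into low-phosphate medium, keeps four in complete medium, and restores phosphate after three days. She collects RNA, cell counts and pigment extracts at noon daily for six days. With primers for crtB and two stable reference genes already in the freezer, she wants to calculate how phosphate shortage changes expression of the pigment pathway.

Start with what sets a transcript's abundance. Near steady state, gene g has abundance m(g) = s(g)/d(g), where s is its synthesis rate and d its decay constant. Writing treated-to-control ratios as S and D gives

log2 fold change = log2 S(g) − log2 D(g).

A shared promoter fixes neither term across genes. Internal starts and premature stops can alter S locally, and RNA segments can differ in D. Thus crtB may hold steady while one neighbor climbs and another drops. How often this happens is poorly established, so she must check with six amplicons, one per gene.

With doubling each cycle, ΔCq (target minus mean reference) equals a constant minus log2 relative abundance. The constant cancels between conditions:

log2 fold change = ΔCq(control) − ΔCq(treated).

Calculate this with intervals for each gene and day, since rates change over time. Averaging genes could cancel opposite responses.

Subtracting two cluster genes' Cq values also removes the reference. If that difference shifts with treatment, they diverge, which a second amplicon should confirm.

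Finally, pigment appears nowhere in these equations, so measure it per cell alongside growth, allowing a lag. A pathway-wide claim requires all six genes to agree.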